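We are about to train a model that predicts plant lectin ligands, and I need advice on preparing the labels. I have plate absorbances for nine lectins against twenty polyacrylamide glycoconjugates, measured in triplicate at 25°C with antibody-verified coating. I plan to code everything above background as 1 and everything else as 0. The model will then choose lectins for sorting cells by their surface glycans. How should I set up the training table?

Code your current negatives as unknown, and retest them on a second carrier before assigning any zeros. A lectin can miss a glycan on polyacrylamide yet bind it elsewhere, even when antibodies detect the coating. Your model would learn those misses as specificity and could recommend lectins that capture unwanted cells.

Run each glycan as polyacrylamide and human serum albumin conjugates, coated together at roughly 10 µg/ml. Check coating, titrate at 25°C and 4°C, and subtract the appropriate glycan-free carrier. Then compare the patterns with binding to glycosyltransferase-transfected and empty-vector cells. Verify hits using soluble conjugate, initially near 400 µg/ml, against a non-binding control.

Assign 1 for reproducible, specific binding on either carrier. Assign 0 only when both carriers fail at both temperatures, controls work and the cells do not contradict it. Leave other pairs out of training. Retain carrier, temperature, structure, spacer and loading as columns, and flag disagreements as presentation-dependent instead of averaging them.

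Little is known about how common such disagreements are, so count them in your paired data.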